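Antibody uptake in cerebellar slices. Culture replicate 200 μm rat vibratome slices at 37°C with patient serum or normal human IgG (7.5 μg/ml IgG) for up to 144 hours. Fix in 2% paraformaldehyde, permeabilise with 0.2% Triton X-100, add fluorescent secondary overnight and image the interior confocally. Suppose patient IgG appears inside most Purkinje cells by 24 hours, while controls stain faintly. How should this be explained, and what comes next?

The normal IgG control has a blind spot. If Purkinje cells had leaky membranes, both antibodies would enter, but only one that bound an intracellular antigen would resist washing. Bright patient staining and faint controls could therefore arise without uptake by living cells.

To explain this result, however, most Purkinje cells in the slice interior would have to be permeable within 24 hours. Cutting damage is concentrated at the surfaces, which the imaging avoids, and healthy slices of this thickness can be maintained for days. Living Purkinje cells are also known to take up extracellular proteins, including IgG. Leakage probably accounts for a minority of stained cells, unless the cultures are generally failing.

The likeliest explanation is that living Purkinje cells take up IgG, and that patient antibody accumulates because it binds an intracellular target while normal IgG is cleared. The contrast need not mean selective entry. The next experiment should add a membrane-impermeant dye such as SYTOX green before fixation, with the expectation that most IgG-positive cells will exclude it at 24 hours. A pulse followed by antibody-free medium would then test retention, adsorption against the candidate antigen would test specificity, and dye counts through 144 hours would show whether death follows accumulation.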